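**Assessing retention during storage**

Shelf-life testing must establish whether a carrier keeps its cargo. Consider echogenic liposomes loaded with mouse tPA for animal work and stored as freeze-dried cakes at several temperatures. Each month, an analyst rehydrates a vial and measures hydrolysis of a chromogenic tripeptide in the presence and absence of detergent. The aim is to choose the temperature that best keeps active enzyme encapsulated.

The substrate is only a tripeptide, small enough to reach enclosed tPA in rehydrated echogenic liposomes. A well-preserved vial may consequently gain no more activity on lysis than one that has lost its cargo.

Retention is better judged with the protein inhibitor PAI-1. At each time point, the analyst prepares volume-matched samples containing buffer (A), PAI-1 (B), 0.5% Triton X-100 (C), and both reagents (D). Five minutes of lysis precede five minutes with a fourfold molar excess of active inhibitor. Initial rates are then read at dilutions giving a linear response.

The enclosed percentage is 100 × B/A, and subtracting 100 × D/C makes it conservative. Beginners may treat B as a faulty blank, yet activity that persists as PAI-1 is increased, and disappears when detergent comes first, is precisely the retained enzyme.

Support for this approach is narrow, and experience varies across laboratories. Free mouse tPA should therefore be tested for near-complete inhibition and used to correct C for detergent effects. Wherever corrected C is clearly above A, the appropriate estimate becomes 100 × [1 − (A − B)/C].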